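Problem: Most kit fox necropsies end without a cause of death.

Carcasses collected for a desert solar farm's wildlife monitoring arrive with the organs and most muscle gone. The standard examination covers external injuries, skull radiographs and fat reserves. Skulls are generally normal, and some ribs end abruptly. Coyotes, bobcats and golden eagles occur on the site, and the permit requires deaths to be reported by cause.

Likely cause: The examination depends on tissue that birds quickly eat. Eagle kills may leave normal skulls, and rib damage shows only feeding, which can be an eagle's.

Remedy: Make an oral inspection the first step, because feathers seized during a struggle can outlast the injuries.

1. Log the jaws as open or closed, then look around the teeth, inside the cheeks, under the tongue and down the throat.
2. Photograph feathers before extracting them with clean forceps. Give them their own dry envelope, and obtain expert or genetic identification to exclude prey and ravens.
3. After sampling wound edges for DNA, peel back the skin over the head, nape and shoulders. Separate talon holes from paired, crushing bites.
4. Report eagle predation for talon holes with hemorrhage. Report probable eagle predation for eagle feathers in the mouth when no other killer is indicated. Feeding traces alone remain undetermined, and an empty mouth eliminates nothing.

Limits: Support comes from scant Arctic fox material, and accuracy in kit foxes is unknown. Cross-check with site cameras and tracks, and present totals including and excluding probable cases.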